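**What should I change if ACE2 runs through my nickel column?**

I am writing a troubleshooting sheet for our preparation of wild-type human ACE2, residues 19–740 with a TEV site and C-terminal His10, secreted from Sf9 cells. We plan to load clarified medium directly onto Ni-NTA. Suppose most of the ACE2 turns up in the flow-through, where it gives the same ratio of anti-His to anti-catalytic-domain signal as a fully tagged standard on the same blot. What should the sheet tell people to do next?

**Best answer**

Tell them to troubleshoot the resin, pH and medium in the usual way.

This construct does have a known problem. ACE2 is a carboxypeptidase, and the full ectodomain removes its own C-terminal His tag during Sf9 culture. When that is why capture fails, the flow-through contains plenty of ACE2 with little His signal. The answer then is the pocket-blocking mutation T371W, or 1 mM EDTA in the culture if active enzyme is needed.

In your scenario, however, the unbound protein matches a fully tagged standard. Its tag is still there, and protecting an intact tag cannot improve capture. Put these steps on the sheet:

1. Save the flow-through at 4 °C, since it contains your protein.
2. Test the resin with a His-tagged protein that you know binds, in clean buffer. If that fails, recharge or replace the resin.
3. Measure the pH of the load. Insect media are usually a little above pH 6, where histidine binds nickel poorly. Aim for pH 7.5–8.0, and remove any precipitate that forms on adjustment.
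4. Deal with the medium, whose components can compete for nickel or strip it from the resin. Dialyze or diafilter into 50 mM Tris, pH 8.0, with 300 mM sodium chloride, or use a resin made to resist stripping.
5. Keep imidazole at 10 mM or below during loading, and make sure you have enough resin for the amount of protein.
6. Load slowly, or mix the sample with the resin for an hour or two in the cold.
7. Wash with 20 mM imidazole and elute with 300 mM. Blot equivalent portions of the load, flow-through, wash and eluate to see where the ACE2 goes.

Keep your construct and culture conditions, correct the binding conditions, and reload the saved flow-through.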